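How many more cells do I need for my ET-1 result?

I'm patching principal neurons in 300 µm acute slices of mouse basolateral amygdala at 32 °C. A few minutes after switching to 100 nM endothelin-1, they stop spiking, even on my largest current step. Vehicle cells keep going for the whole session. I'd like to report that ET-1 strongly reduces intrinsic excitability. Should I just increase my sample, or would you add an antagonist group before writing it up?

Redo the experiment at about 200 pM before adding either. You are roughly 500 times above that, and anything from 1 nM up constricts the blood vessels left in an amygdala slice. The patch becomes unstable, probably because the tissue moves, and spiking disappears. More silent cells won't tell you whether neuronal receptors were involved. Your vehicle group never experienced constriction, and an antagonist would block the vascular response along with any neuronal one.

Put 100 µL of 100 nM ET-1 into 50 mL of ACSF and start with an unexposed slice. Image a large neighboring vessel before and throughout wash-in. You need a constant diameter, stationary tissue and no more than 15% change in series resistance across 30 minutes. Failing that, drop to 100 or 50 pM. The cutoff isn't well mapped, so this check matters.

Then compare 500 ms steps from 0 to 500 pA against time-matched vehicle. A believable effect is a higher threshold current and fewer spikes, with firing still possible. Add your antagonists at that dose, including a blocker-only group.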